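An electrophysiologist would naturally assume that a channel blocker only ever reduces current. Yet when the insecticide lotilaner first reaches fly receptors alongside a little of their transmitter, GABA, current rises, possibly because the drug initially occupies an activating position. Later responses show only inhibition.

A stem cell biologist might expect longer screens to reveal more differentiation factors. But potent factors act within a day, and their cells are then outgrown, so late harvests lose them. The mechanisms differ, but in each case later events overwrite the first response.

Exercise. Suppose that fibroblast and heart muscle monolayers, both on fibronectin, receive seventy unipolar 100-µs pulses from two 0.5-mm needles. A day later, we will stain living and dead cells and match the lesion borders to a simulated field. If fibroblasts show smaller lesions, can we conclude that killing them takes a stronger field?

Solution. One delayed observation mixes the response with everything that follows it. The screen is the closer match, since spared cells can replace affected ones. Carcinoma lesions can shrink overnight, probably through detachment and repopulation, raising the apparent threshold. Fibroblasts migrate and divide far more readily than heart muscle cells, so faster repair could pass for resistance. This remains a suspicion, particularly as laboratories report mixed results.

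To check, stain separate wells of each type at 2, 4, 8 and 24 hours. Expect to use 2–4 hours, but compare each type's largest lesion after resealing, since some cells die slowly. Also, trains like these can cover a thin cathode with bubbles that change the field unpredictably. Substitute a 1.2-mm cathode, confirm that no gas appears, and take radii at the 0.5-mm anode.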